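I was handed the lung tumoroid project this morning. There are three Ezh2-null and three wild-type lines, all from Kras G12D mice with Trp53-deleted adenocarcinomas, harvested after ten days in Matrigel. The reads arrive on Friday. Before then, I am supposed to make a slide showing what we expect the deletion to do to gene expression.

I should predict that Hox genes stay off in both genotypes and that lung-lineage genes such as Foxp2 rise. Hox derepression is tempting, but in this cancer it belongs to monolayers and does not carry over to tumoroids or tumors. Null tumoroids keep some H3K27me3 at master-regulator promoters, Hox included, whereas Foxp2 loses it. On Friday I will look at raw Hox counts first and label empty rows unexpressed. I will judge the deletion from EZH2 and H3K27me3 blots, since a perfectly good knockout can leave those rows empty.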